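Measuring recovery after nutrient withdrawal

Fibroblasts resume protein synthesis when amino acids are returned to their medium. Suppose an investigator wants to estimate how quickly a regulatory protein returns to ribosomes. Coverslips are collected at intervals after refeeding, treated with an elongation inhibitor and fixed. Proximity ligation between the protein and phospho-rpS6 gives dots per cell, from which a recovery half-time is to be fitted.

The half-time is meaningful only if the inhibitor preserves the association. A forceful block seems to promise a sharp snapshot, yet regulators can leave immobilized ribosomes. Emetine, or cycloheximide at 200 µg/ml for an hour, can suppress the signal and provoke eIF2α phosphorylation. That modification marks initiation arrest, the very state from which these cells are recovering.

Begin with a milder exposure of 100 µg/ml cycloheximide for 15 minutes at 37 °C. At early and late points, compare it with vehicle and knockdown samples:

Retained signal = (treated − background)/(vehicle − background)

The knockdown supplies the background. A suitable treatment gives approximately one and leaves the ratio of phosphorylated to total eIF2α at its time-matched vehicle level. Otherwise, decrease the dose or duration. Direct fixation is also valid, and is preferable when recovery takes only minutes.

Before fitting, measure the regulator and phosphorylated and total rpS6, because refeeding changes epitope abundance. These starting conditions derive from a single protein and need checking for each new target.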